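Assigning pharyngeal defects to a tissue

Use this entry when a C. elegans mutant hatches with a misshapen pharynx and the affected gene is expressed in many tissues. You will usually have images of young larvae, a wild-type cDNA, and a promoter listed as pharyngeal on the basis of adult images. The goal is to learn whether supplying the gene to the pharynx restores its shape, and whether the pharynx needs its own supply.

1. Define when the gene acts. A defect present at hatching arose in the embryo, which adult images cannot describe.
2. Above all, image your exact promoter's reporter in whole embryos across that interval, at matching copy number. Specificity can change with age. For example, the "excretory-specific" pgp-12 and glt-3 reporters mark additional embryonic tissues, so their rescue of hatchlings only suggests autonomy. Your promoter's risk is unknown until you look.
3. Replace a broad driver by screening reporters for candidates from expression databases. Extra lines would share its fault. T28H11.8 provides a cleaner excretory driver, and you need a pharyngeal equivalent.
4. Check the replacement's onset, then repeat the rescue. A late start makes failure uninformative.
5. Test necessity with an endogenous ZF1 tag and ZIF-1 expressed from the verified driver. Confirm that only pharyngeal cells lose the protein, since wider loss would obscure the site.
6. Score hatching and pharynx shape in driver-only and tag-only strains. Native ZIF-1 degrades tagged proteins in the early embryonic soma, so work in zif-1(gk117) when the protein is needed at that stage.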